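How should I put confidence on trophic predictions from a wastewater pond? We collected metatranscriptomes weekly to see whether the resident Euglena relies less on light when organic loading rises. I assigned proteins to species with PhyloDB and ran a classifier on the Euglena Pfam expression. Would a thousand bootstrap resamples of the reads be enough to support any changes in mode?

Bootstrapping measures sampling noise, but every resample passes through the same reference. Euglena transcripts without a close match there never reach your bin, and the classifier reads their absence as biology. A perfectly stable call can therefore flip under another database.

Run the assignment again, separately, against something like EukProt. Check that both databases cover your species, adding transcriptomes if needed. If they draw on the same Euglena data, agreement tells you less. Use one rule for both searches. Best hits above 90% identity are a reasonable, though unvalidated, start.

For each profile, retain the model's features, set missing ones to zero and apply the scaler from training. Classify only those passing its completeness threshold, such as more than 800 expressed Pfams. Then line up the two weekly series. A change appearing in only one remains unresolved.

Even matching calls can be wrong, so compare them with known Euglena biology and each bin's KEGG totals for photosynthesis, carbon fixation and catabolism. Report changes that pass both checks. Evidence for reversals is limited to a couple of marine dinoflagellates, so your own comparison must show whether the pond is affected.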